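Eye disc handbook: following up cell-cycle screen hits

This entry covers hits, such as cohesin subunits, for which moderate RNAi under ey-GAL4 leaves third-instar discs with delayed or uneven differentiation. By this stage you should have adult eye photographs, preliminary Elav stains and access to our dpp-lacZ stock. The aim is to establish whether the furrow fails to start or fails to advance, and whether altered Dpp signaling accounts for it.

1. **Rear four genotypes together at 25°C.** Collect ey-GAL4 alone, with dpp-lacZ, with the hairpin, and with both, using siblings where possible. Comparing only the two lacZ groups hides interactions, since a reporter tolerated by normal discs can abolish an already struggling furrow.

2. **Look up the insertion.** Note duplicated regulatory DNA and any disrupted gene. Either might matter, as might background variants. Neither the mechanism nor the frequency of reporter interference is established.

3. **Score by Elav and morphology.** Record the fraction of discs with a furrow, eye field area, and Elav-positive area divided by eye field area. These measures work equally in all four groups.

4. **Compare the RNAi effect with and without lacZ.** Never skip this step, because it determines whether the reporter discs represent your knockdown. If the effects differ, log the reporter chromosome as a modifier. Approve it for these conditions only if severity matches and a worse defect would have been detectable.

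5. **Assign the defect using lacZ-free discs.** Posterior medial photoreceptors establish initiation, while trailing edges suggest faulty reinitiation at the lateral margins. A separate set at 18°C may reveal this pattern by weakening the RNAi.

6. **Stain lacZ-free discs for phospho-Mad.** This reads Dpp activity without altering the genotype. If it is normal, investigate Wingless, which opposes Dpp here. Repeat steps 1 to 4 for any additional reporter.

7. **Test growth and survival.** Ask whether disc size and mitotic counts follow severity, and whether blocking apoptosis with P35 restores differentiation. A cell-cycle target does not prove a proliferation cause. Limit your conclusion to the depletion tested, because stronger RNAi may also impair growth.

8. **Verify the gene.** Reproduce the phenotype with an independent hairpin and rescue it with a transgene, both without the reporter, to guard against off-target effects.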